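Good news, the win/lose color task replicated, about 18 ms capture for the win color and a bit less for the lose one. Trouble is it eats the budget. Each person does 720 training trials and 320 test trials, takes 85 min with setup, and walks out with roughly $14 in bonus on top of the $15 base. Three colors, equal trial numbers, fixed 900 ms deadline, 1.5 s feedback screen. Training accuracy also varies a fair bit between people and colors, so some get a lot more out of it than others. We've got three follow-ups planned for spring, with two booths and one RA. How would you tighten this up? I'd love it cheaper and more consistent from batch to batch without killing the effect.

I'd halve training to 360 trials, cut feedback to 800 ms and keep all 320 test trials, since that's where your precision comes from. Reward capture can develop with 240 to 300 training trials. You should save about 25 minutes, allowing a base near $11 at the same hourly rate. Keep the stakes per trial and the bonus falls to about $7, so each person costs $18 instead of $29.

For consistency, replace the fixed deadline with a staircase for each color. Start at the person's 80th percentile practice response time, then subtract 10 ms after a success and add 40 ms after a failure. That settles near 80% success, giving everyone similar wins and losses. Log the deadlines, since accuracy will no longer show learning. If you need identical time pressure across colors, use one staircase per person and always present the color with the fewest correct responses so far, breaking ties randomly. Harder colors then appear more often, but each is successfully selected equally often. Either way, counterbalance color assignments within each batch.

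Automate the instructions, practice and payment calculation, and stagger the booths by 15 minutes so one RA can run both.

Try this on 8 to 10 people to check duration, payouts and knowledge of the pairings, then freeze it for all three studies. That pilot is too small to confirm capture, so power the first follow-up for about 12 ms in case the effect shrinks. A win versus loss difference would need far more people. If learning looks weak, go back up to 480 trials before raising the stakes.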